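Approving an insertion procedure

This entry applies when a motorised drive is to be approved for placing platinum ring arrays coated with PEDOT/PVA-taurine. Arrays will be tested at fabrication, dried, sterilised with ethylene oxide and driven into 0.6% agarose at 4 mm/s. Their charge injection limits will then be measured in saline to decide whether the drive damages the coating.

1. Rehydrate sterilised, aerated arrays in buffered saline for 24 hours and measure before inserting. Processing lowers the injection limit while initially sparing storage capacity, so fabrication values would wrongly implicate the drive.
2. Calculate current × phase width ÷ geometric area where balanced biphasic pulses give −0.6 V against Ag/AgCl at the cathodic phase's end, excluding access voltage. Keep the width fixed for comparability.
3. Insert, remeasure and inspect, because electrical readings can miss detachment.
4. Approve the drive when the coating remains attached and limits stay near step 1's values.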